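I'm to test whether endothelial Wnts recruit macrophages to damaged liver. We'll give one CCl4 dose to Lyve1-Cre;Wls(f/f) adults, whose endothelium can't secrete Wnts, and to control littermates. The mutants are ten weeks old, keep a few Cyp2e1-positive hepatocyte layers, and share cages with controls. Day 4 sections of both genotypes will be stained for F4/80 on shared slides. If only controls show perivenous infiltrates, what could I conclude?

Uneven staining is the obvious worry, but sections on one slide get the same treatment.

What bothers me more is that I'd be assuming an event happened because the equipment for its first step is present. That overcounts whenever the event demands more than the first step. Cell biologists meet this with the P2X7 receptor: a small dye can enter cells that exclude a larger one, so its entry overstates how many have opened the full pore.

My small dye is Cyp2e1, which activates CCl4, and my full pore is hepatocyte death. If stained cells survive, macrophages have nothing to gather around, and I'd be calling an absent wound a recruitment defect.

These mutants can indeed show no detectable injury after one dose, possibly because the remaining cells activate too little CCl4. So I could conclude nothing about recruitment. Other zonation mutants have reduced or unchanged injury, which means each genotype needs its damage measured. I'll switch to Cdh5-CreERT2, give CCl4 on day 0, and follow with three daily tamoxifen doses, treating Cre-only controls identically and including both genotypes without CCl4. I'll compare infiltrates only once day 2 ALT/AST and histology show comparable injury.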